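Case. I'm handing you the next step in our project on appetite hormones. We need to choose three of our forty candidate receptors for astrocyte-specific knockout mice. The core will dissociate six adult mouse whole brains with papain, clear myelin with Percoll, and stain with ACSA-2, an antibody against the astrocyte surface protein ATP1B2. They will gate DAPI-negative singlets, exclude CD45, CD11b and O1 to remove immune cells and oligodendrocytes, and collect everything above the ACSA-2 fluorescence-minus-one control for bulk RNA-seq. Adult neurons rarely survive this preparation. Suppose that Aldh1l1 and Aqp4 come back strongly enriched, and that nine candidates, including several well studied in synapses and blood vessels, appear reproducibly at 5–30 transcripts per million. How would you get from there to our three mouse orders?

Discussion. What actually lands in the collection tube? In the brain, astrocytes wrap synapses and press their endfeet against vessels. Papain and trituration tear those contacts, and the membranes need not separate cleanly. An endothelial cell or pericyte can leave wearing a scrap of ATP1B2-positive endfoot, while an astrocyte can leave carrying neuronal fragments.

Percoll removes myelin and much free debris, but not attached material. A vascular cell with a scrap on it is DAPI-negative, can pass as a singlet, and lacks CD45, CD11b and O1. It also exceeds the fluorescence-minus-one control, because its staining is real. So I could be collecting vascular cells, RNA included.

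I am less worried about microglia and oligodendrocytes, which are explicitly excluded, or intact neurons, which mostly die. But neuronal death does not remove the RNA in sealed fragments of their processes, so the synaptic candidates remain open to doubt too.

Could such passengers supply enough signal? A receptor at 1,000 transcripts per million in cells contributing one percent of the RNA would appear at ten, squarely within our range. Aldh1l1 and Aqp4 would still be strongly enriched, and the same preparation would reproduce the same contamination in all six brains. Ranking by abundance or consistency could therefore buy me a knockout of a gene astrocytes never express. That is a substantial risk, although some of the nine may well be real.

Adding CD31 to the exclusion panel would leave pericytes and neuronal fragments. Checking Cldn5, Pdgfrb and Snap25 could reveal contamination, but would not assign any particular receptor to a cell. I need evidence from tissue that has not been torn apart.

I will treat the nine as a shortlist and hold the orders for multiplex RNA in situ hybridization in adult hypothalamus and dorsal brainstem. I will require confocal signal around Sox9-positive, Aldh1l1-positive astrocyte nuclei, clearly separate from co-stained vessels and neurons. The three most convincing receptors in those appetite regions get mice, and if fewer pass, I order fewer.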